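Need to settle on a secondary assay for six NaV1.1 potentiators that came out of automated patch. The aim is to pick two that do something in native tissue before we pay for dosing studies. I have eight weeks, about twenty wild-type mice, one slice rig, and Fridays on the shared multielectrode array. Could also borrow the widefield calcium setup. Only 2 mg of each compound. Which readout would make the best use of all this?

I would use whole-cell current clamp of interneurons in acute slices. Cortical fast-spiking cells depend heavily on NaV1.1, so their firing is a direct native readout. Long somatic steps can miss an activator, probably because they bypass dendritic amplification, so also pilot synaptically evoked spiking in CA1 oriens interneurons. Widefield calcium reports fast spiking poorly, and reduced activity on the array could mean either stronger inhibition or nonspecific suppression.

1. Prepare 10 mM DMSO aliquots. At a molecular weight of 400, 2 mg gives 500 µL, enough for 25 recirculated 20 mL applications at 10 µM. Start at three to ten times the automated patch EC50, solubility permitting, with DMSO matched at 0.1% or less.

2. Spend two weeks and four mice establishing vehicle drift and a positive control, such as 50 to 300 nM Hm1a (more selective at the low end) with 0.1% BSA. Without a reporter, target rounded somata lacking an apical dendrite in layers 4 and 5. Accept cells with half-widths below about 0.5 ms and little adaptation at 32 °C. In CA1, hold near −60 mV without blockers, adjust Schaffer collateral stimulation until ten shocks at 1 Hz evoke about five spikes, and repeat in drug at the same intensity. Keep whichever assay separates Hm1a from vehicle better.

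3. Screen for four weeks with eleven mice, aiming for six cells per compound and vehicle, each spread across at least three animals. If using steps, block fast synaptic transmission, hold near −70 mV, and run 500 ms steps up to depolarization block before and after ten minutes of drug. Use a fresh slice each time.

4. Use the last two weeks and five mice to confirm the best two or three blind, adding a lower concentration and some pyramidal cells.

Rank on the change in spike probability or area under the firing versus current curve. Advance compounds that increase interneuron output, and be wary of earlier depolarization block, since too much persistent current can silence interneurons. CA1 pyramidal cells also express NaV1.1, so their spike probability can rise even with inhibition intact, which alone should not disqualify a compound. Break ties on microsomal stability and predicted brain exposure.

If the pilot yields fewer than four usable interneurons per mouse, switch to spontaneous IPSCs in pyramidal cells, looking for a frequency increase that is absent in TTX. These are easier recordings, but need some ongoing interneuron firing. Save the array for testing finalists against epileptiform activity in spare slices.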